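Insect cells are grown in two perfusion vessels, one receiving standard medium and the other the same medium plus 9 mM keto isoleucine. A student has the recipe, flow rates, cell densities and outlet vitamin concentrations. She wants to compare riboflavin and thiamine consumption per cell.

How do these outlet values arise? They reflect what entered, minus cellular uptake and chemical loss. Keto isoleucine can remove perhaps half the riboflavin beforehand, so recipe values can inflate consumption.

Is thiamine equally affected? Probably not, since it forms adducts without appreciable depletion.

What should she do? With little evidence for insect media, she should measure riboflavin in both finished feeds. Uptake is perfusion rate times the measured inlet-to-outlet drop, less vessel loss estimated without cells, all divided by viable cell density. Unequal supplies need matching before she credits the additive.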